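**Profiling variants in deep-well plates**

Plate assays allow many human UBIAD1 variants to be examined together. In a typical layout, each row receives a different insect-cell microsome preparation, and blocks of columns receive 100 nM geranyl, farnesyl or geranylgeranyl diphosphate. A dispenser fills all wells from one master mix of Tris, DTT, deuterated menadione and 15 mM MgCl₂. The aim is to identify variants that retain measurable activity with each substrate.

One magnesium concentration is serving three donors here. With microsomal UBIAD1, supplementation up to 30 mM favours geranyl and farnesyl transfer, yet geranylgeranyl transfer peaks without any. A weak variant could thus appear unable to make MK-4.

Dispense MgCl₂ separately, giving each donor wells at 0, 0.1, 1, 10 and 30 mM. Score variants both at a common concentration and at each donor's best, stating the concentrations used. Since experience differs among laboratories, and other preparations may respond differently, verify the pH optimum along with the magnesium curve for each.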